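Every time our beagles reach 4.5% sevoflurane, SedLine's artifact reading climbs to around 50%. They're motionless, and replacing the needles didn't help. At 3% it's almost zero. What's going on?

My best bet is that the monitor is mislabeling suppressed EEG. At 4.5%, roughly twice MAC, dogs commonly show burst suppression, and SedLine can flag the flat stretches as artifact, possibly because background noise dominates them. Sevoflurane can also produce epileptiform spikes, which a human algorithm may reject.

Watch the raw trace, suppression ratio and EMG while stepping from 3% to 4.5% and back, electrodes untouched. Flat stretches with low EMG and acceptable impedance support this explanation, especially if artifact falls as continuous EEG returns. If small deflections match each heartbeat, ECG is showing through the suppressed EEG, so try repositioning the reference. If they follow breaths, secure the leads away from the tubing. Check blood pressure too, because hypotension deepens suppression.

If it's real EEG, keep those segments, or you'll understate suppression. Score suppression and spikes from the exported waveform, since PSI and suppression ratio may be biased there. Keep display settings fixed, as they can alter the export. Don't judge depth by artifact, which can also stay low during heavy suppression.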